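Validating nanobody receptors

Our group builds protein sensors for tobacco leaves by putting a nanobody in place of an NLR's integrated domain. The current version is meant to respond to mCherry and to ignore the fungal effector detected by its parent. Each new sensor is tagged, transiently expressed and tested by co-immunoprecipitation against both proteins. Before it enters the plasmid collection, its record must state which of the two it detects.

1. Clone a version with neither nanobody nor native domain at the outset. The remaining scaffold may retain the fungal effector, so a blot alone could condemn a good sensor. Few scaffolds have been examined, so test ours.
2. Adjust inocula until ligand inputs are similar, because abundance affects band intensity.
3. Immunoprecipitate the parent, sensor and empty scaffold with each ligand on the same day. This shows which bands need the inserted domain.
4. Assay the purified nanobody with both ligands by gel filtration, because co-IP cannot establish direct binding.
5. Include a stable protein verified as a nonbinder in vitro, to check that mCherry capture is selective.
6. Score cell death with the helper, including ligand-free and helper-free patches, because association need not cause signalling. For autoactive sensors, try another helper allele.
7. Fill in the record from step 6, since detection means activation. Pass a sensor that binds and responds to mCherry even if the effector band remains, provided that the effector also comes down with the empty scaffold, shows no nanobody binding and leaves the sensor inactive.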